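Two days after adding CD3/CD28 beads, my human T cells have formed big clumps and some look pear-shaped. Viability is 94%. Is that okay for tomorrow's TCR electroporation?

Yes, that's just how they should look. Big clumps are T cells gathering around the beads, and the pear shapes are enlarged, polarized blasts. With 94% viability I'd go ahead, since two to three days after activation is the usual window for electroporation.

Today, just check the medium. If it's turning yellow or the cells are above about 2 million per mL, add fresh medium with your usual cytokines to bring them to around 1 million per mL.

For tomorrow:

- Remove the beads first. Pipette the clumps apart before using the magnet, or you'll lose the well-activated cells stuck to them. A second pass catches any remaining beads.
- Count after bead removal, when you have an even suspension. Spin gently, around 90 to 100 g for 10 minutes, and take off all the medium.
- Use your established program if you have one. On a Lonza 4D, a common starting point is 1 million cells in 20 µL of P3, with EH-115 for CRISPR knock-in or EO-115 for mRNA. Pulse promptly, because cells suffer sitting in the buffer.
- Add about 80 µL of warm medium straight after the pulse and rest the cuvette at 37°C for 10 to 15 minutes. Then transfer gently into warm medium with cytokines, such as 100 to 300 IU/mL IL-2, at 1 to 2 million cells per mL or a little denser.
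- Keep unpulsed and mock-pulsed samples, so you can separate damage from the pulse from toxicity of the cargo.

Expect viability to dip the next day, usually modestly with mRNA and considerably more with DNA. Check TCR expression at about 18 to 24 hours for mRNA, or after four to seven days for a knock-in or transposon. Put the recovery plate in the incubator before you start, so it's warm and equilibrated when you need it.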